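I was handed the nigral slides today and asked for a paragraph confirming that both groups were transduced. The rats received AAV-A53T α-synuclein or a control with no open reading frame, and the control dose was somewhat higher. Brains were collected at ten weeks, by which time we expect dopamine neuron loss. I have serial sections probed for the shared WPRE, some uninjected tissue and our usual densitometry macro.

My first instinct is that the controls should be darker, with more vector and more surviving neurons. But the probe reports RNA, and RNA with nothing to translate probably stays nuclear or decays sooner. I should predict faint dots in the controls and filled cells with synuclein. Neither the extra dose nor the cell death need cancel that, so the macro could make good controls look underdosed. I'll write this down before looking.

What I need is spread. I'll tune the threshold on pilot and uninjected sections until single dots register, then check the pattern at high power against a nuclear counterstain. Through the series, I'll draw around the territory containing labeled cells and divide its area inside the nigra by the whole nigral area. Positive pixels would just measure filling again. The higher control dose should reach farther, while blank or misplaced labeling would worry me.

I won't exclude rats by a common brightness cutoff. This expectation has little evidence behind it, so to compare delivery numerically I'll request tissue vector DNA from rats sampled before degeneration.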